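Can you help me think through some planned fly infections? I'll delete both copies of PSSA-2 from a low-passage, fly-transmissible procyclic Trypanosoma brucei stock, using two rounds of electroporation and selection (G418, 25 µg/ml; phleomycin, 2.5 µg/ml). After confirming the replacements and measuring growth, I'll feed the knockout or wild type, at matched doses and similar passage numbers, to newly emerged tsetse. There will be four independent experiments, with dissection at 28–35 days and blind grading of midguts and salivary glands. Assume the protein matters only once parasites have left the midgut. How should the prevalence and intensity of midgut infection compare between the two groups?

Let's follow what the knockout experiences that the wild type doesn't. It goes through two electroporations, two selection bottlenecks and exposure to phleomycin, which breaks DNA, so we could pick up an unrelated mutation. To change our answer, though, that mutation would have to impair midgut colonisation and dominate the line. The resistance protein binds phleomycin and limits the damage, most incidental changes in a diploid will be silent, and our growth measurements would reveal a general fitness loss. A fly-specific defect is possible but unlikely, particularly with a low-passage stock and similar culture histories.

We should also consider drug carried into the feed, since G418 could affect the fly's bacterial symbionts or its gut. That would need a meaningful dose, whereas pelleting the parasites and resuspending them in the blood meal leaves only traces, given once. The resistance proteins themselves have no evident reason to alter colonisation, and these markers are routinely compatible with fly transmission.

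We should therefore expect similar midgut prevalence and a similar distribution of light, intermediate and heavy infections in both groups. Absolute rates will vary between fly batches, but there should be no consistent knockout deficit. By 28–35 days, the midgut population is sustained by its own replication, so failure further along shouldn't appreciably change its grade. Any effect of losing PSSA-2 should appear as fewer or lighter salivary gland infections among midgut-positive flies, and an add-back line would tie that defect to the gene.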